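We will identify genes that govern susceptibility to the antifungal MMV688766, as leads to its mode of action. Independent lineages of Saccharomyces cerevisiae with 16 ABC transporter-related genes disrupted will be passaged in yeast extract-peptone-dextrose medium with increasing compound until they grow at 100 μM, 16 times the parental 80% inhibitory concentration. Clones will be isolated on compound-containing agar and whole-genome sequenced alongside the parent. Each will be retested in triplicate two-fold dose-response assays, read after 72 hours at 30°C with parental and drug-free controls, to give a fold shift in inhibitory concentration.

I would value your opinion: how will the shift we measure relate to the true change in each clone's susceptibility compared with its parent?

Consider what a selected cell experiences on its way to the assay. It leaves compound-containing agar with stress responses induced, whereas the parent meets the compound unprepared. That could exaggerate resistance, but the protection would have to survive the starter culture and many divisions in the assay. Induced proteins dilute with each division, so an ordinary drug-free overnight culture for both strains should leave little difference. That is also too brief for a stable resistance mutation to be lost.

Over the next 72 hours, drug-free cells reach saturation while partly inhibited cells catch up, which can raise the apparent inhibitory concentration. The parent gets the same opportunity, and each clone's drug-free control helps account for slower growth. Any remaining bias is probably around one dilution step, small beside the selected resistance.

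A cell might also survive by pumping the compound out. With 16 transporter-related genes disrupted, its main routes are gone, making this much less likely. Even if another pump contributed, the reduced susceptibility would be real. It would only make that clone a poorer lead to the mode of action, which sequencing should help you recognise.

I expect the measured shift to track each clone's true change in susceptibility under these conditions, to within roughly one two-fold step. With the parent at about 6.25 μM, clones that grow well at 100 μM should show shifts of around 16-fold or more. Extend the series above 100 μM as solubility allows, and report a lower bound for any clone that never reaches 80% inhibition.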